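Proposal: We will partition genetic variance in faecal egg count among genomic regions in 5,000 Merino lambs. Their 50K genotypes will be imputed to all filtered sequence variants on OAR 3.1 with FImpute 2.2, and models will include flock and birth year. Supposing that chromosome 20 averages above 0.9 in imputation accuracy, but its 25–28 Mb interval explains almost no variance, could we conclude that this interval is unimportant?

Review: This argument uses the quality of a whole to vouch for one small part. Reconstructed data are weakest where there is much to reconstruct and little measured, and such patches are too short to move a mean much. Noise in a predictor then tends to shrink its apparent effect.

Your interval is the major histocompatibility complex, which imputes poorly, probably because the array has too few markers to distinguish its many haplotypes. Its contribution would probably be underestimated, and you could dismiss a real influence on parasite resistance. A similar block at 70–74 Mb on chromosome 10 can stop FImpute outright, dropping that whole chromosome from your partition.

Locate these variant-dense, marker-sparse regions first, by comparing counts in 1-Mb windows with chromosome medians. Cut the chromosome 10 block from both genotype files and the map, renumber, and report it as untested. Keep the chromosome 20 interval, flagged. Then run five-fold cross-validation, masking sequenced Merinos to array density and withholding them from the reference. Wherever a window's correlation falls below about 0.7, describe a small variance estimate as inconclusive.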